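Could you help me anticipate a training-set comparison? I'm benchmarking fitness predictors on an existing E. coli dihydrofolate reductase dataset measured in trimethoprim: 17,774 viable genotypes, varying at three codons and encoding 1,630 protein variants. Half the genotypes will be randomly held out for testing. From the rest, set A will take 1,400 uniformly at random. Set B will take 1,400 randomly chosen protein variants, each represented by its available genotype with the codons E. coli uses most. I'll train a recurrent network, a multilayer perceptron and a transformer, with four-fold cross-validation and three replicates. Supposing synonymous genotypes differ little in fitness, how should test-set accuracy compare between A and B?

Let's start with coverage. Set B contains 1,400 of the 1,630 proteins, while A repeats synonyms and covers roughly 800. If synonyms have similar fitness, we might expect B to win.

But choosing preferred codons also changes the inputs the networks see. We know that synonyms are equivalent, whereas a network fed nucleotides must learn it. B never shows two encodings of one protein and underrepresents rarer codons, which appear only when preferred versions are unavailable. With about eleven genotypes per protein, most test genotypes contain nonpreferred codons, so the mismatch is large. Expression differences needn't contribute at all.

Taking one genotype per protein also weights proteins equally, while the test set weights them by their number of synonyms. That is probably a smaller effect, but A matches the test distribution on both counts.

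With nucleotide or codon inputs, we should therefore expect A to beat B, probably clearly and across all three architectures. Cross-validation within B will hide the problem because its folds share the same bias. Translating inputs to amino acids would remove the codon mismatch and could let B match or beat A. To keep B's coverage with DNA inputs, we should pick a random synonymous genotype for each protein.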